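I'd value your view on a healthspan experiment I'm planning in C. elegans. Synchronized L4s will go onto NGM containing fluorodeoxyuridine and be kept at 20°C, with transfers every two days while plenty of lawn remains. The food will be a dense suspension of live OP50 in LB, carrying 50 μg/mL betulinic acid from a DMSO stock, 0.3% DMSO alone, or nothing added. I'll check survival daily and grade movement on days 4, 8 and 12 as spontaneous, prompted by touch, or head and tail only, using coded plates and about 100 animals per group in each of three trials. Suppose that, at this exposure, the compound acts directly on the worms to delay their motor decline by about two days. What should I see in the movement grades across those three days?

I picture a worm settling onto the lawn as an L4, eating continuously and being lifted onto fresh food every two days. Could it be going hungry because betulinic acid inhibits the bacteria? Growth would have to fall enough to limit intake, but the food arrives as a dense suspension, plenty remains at transfer, and E. coli is fairly resistant to such hydrophobic compounds. Dietary restriction is unlikely to contribute much.

Next I follow it through a scoring day, which may also be a transfer day. Being picked up, or prodded for the survival check, rouses it for some minutes. An ageing worm that normally needs a touch could then appear to move spontaneously, blurring the distinction I want. Conversely, a healthy worm dwelling in food may look still at a glance. Both groups experience this, so it would mainly weaken the contrast. I would grade before touching or transferring, allow the plate to settle, and watch for a fixed interval.

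Finally, I ask whether the worm has any decline to delay when I look. On day 4 it is still vigorous, and being effectively two days younger cannot earn it a better grade. Around day 8 some of its companions are slowing, and by day 12 many should be. The schedule therefore should reach the informative period, although the exact timing varies between laboratories.

I expect treated worms to resemble controls two days younger. On day 4, nearly all animals in every group should move spontaneously. On day 8, the treated group should have a small advantage. Day 12 should show the clearest separation, with more spontaneous movers and fewer needing a touch or moving only head and tail. My rough estimate is 10–20 percentage points more spontaneous movers, with the two controls alike. I would report deaths alongside the grades, since losing the frailest controls can narrow the gap.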